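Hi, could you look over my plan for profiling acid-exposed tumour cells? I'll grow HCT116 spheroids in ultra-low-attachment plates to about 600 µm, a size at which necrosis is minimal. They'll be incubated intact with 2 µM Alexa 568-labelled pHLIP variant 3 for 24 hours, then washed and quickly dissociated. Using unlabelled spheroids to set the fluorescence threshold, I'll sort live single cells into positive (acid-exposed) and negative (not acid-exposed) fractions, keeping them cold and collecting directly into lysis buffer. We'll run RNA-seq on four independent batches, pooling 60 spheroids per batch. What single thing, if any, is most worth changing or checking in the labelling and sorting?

Your sort needs fluorescence to reflect acidity more than access to the probe or routine uptake. Access is probably adequate. For a peptide of about 4 kDa, an effective diffusion coefficient of around 10 µm² per second gives a few hours to cross a 300 µm radius. Membrane binding will slow that, but 24 hours leaves some margin, even if outer cells receive the larger cumulative dose.

Washing at neutral pH can reverse insertion quickly, but peptide internalised over a day should largely survive a brief dissociation. Quick handling, cold sorting and direct lysis limit transcriptional changes, and both fractions share that handling. Cell numbers are comfortable too, since 60 spheroids of this size should contain a million cells or more.

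The larger problem is what a cell accumulates without ever experiencing acid. At 2 µM, each cubic micrometre of medium contains about 1,200 labelled molecules. If a cell takes up and retains the contents of just 10 to 100 µm³ over a day, which is my rough guess, it gains ten thousand to a hundred thousand fluorophores. That can readily exceed autofluorescence in this channel. pHLIP also adsorbs to membranes at neutral pH, adding to that uptake, and acidic endosomes favour its retention regardless of the pH outside the cell.

Unlabelled spheroids account for none of this. Well-fed rim cells at nearly neutral pH could therefore pass your threshold, leaving a small negative fraction selected for low uptake or poor access. Four batches would reproduce that bias faithfully.

The threshold is what I would change, because it is likely to classify many unexposed cells as acid-exposed. Set it using HCT116 cells given the same 2 µM probe for 24 hours as very small aggregates in well-buffered pH 7.4 medium, then washed and dissociated identically. Proceed to sequencing only if the large spheroids yield a population clearly brighter than that labelled neutral control.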